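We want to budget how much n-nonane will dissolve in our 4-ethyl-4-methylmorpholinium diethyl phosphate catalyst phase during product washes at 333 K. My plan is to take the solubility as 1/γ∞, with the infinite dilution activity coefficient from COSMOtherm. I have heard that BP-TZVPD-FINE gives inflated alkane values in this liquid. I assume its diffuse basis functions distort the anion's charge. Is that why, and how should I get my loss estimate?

What you heard is right. Expect FINE to give a nonane γ∞ about ten times too large, leaving your loss budget about ten times too small. BP-SVP-AM1, the cheapest option, gets nearest but undershoots, and BP-TZVP undershoots further.

The cause has not been established, so I would not blame the diffuse functions. One possibility is that accuracy depends more on the interaction model than on the quantum chemistry feeding it. You can pick a level without resolving that.

Set up nonane and both ions for BP-SVP-AM1, with AM1 optimization followed by BP/SVP COSMO single points. Experience varies among labs, so also look up measured γ∞ for two or three alkanes in your liquid and calculate those at all three levels, each with its own matching files. Halve any separate-ion values that the program has not already converted to ion pairs. Compare levels by the root mean square of ln(predicted/measured).

If one is accurate enough, take the best level's 1/γ∞ as roughly the moles of nonane lost per mole of ionic liquid discarded. If none is, measure the solubility and budget from that.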